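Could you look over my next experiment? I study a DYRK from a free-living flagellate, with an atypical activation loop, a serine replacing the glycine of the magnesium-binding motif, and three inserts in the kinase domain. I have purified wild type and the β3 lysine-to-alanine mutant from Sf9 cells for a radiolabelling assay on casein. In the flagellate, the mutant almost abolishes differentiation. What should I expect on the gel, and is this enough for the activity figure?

Those altered motifs and inserts stand out: your mutant could give anything from background to half of wild type or more. Precedent is sparse, and blocked differentiation cannot settle it, because partly active mutants can interfere strongly while dead ones do nothing.

Add mutants at the catalytic aspartate, the activation-loop tyrosine and the atypical loop positions. Assay everything together in replicate, with matched enzyme amounts, linear conditions and an unsaturated exposure. Report 100 × (mutant − mock)/(wild type − mock), using a mock purification. Reserve the label "inactive" for a well-behaved protein near background.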